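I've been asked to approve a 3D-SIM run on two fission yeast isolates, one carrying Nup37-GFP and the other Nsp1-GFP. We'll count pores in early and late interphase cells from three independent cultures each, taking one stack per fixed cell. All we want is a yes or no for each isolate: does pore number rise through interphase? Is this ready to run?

Bleaching could flatten a time course, but each cell here gives just one stack. What makes me pause is that two different labels stand in for one structure. Counts can vary with the labelled part, as they do among these yeast's nucleoporins for unknown reasons. If I were ranking the isolates, I could mistake a marker offset for a difference in pore number.

That mistake requires a comparison across markers, though, and this question contains none. Early Nup37-GFP cells are compared with late Nup37-GFP cells from the same culture, and likewise for Nsp1-GFP. One isolate may well read lower throughout without changing whether its own count climbs. I'll approve the plan with the strains we have.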